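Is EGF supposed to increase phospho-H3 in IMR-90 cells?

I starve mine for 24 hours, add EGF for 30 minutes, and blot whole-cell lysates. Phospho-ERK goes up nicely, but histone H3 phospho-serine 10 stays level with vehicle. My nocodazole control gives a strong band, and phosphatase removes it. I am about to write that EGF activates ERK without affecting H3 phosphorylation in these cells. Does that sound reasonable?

**Best answer:** Blot those lysates for H3K9me2S10ph before you write that. In starved lung fibroblasts, the extra phosphate shows up on tails dimethylated at lysine 9, and that neighbor stops many S10ph antibodies from binding. Your controls show that the antibody needs phosphate, but say nothing about which phosphorylated tails it overlooks.

Start with a dot blot of unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg. The dual-mark antibody should detect only the last. Try your current antibody too, to see whether it has the blind spot.

Next, run both antibodies on parallel BSA-blocked membranes, each in its linear range, along with total H3 and actin. Divide each phospho band by actin, then by the average normalized vehicle value, and keep the two results separate. Make sure cell cycle profiles agree, as extra mitoses could mimic induction.

If only the dual mark climbs, your original blot missed the response. Experience with this is mixed from lab to lab, so let the paired blots decide for your cells. Even two flat blots would leave promoter-specific changes possible.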